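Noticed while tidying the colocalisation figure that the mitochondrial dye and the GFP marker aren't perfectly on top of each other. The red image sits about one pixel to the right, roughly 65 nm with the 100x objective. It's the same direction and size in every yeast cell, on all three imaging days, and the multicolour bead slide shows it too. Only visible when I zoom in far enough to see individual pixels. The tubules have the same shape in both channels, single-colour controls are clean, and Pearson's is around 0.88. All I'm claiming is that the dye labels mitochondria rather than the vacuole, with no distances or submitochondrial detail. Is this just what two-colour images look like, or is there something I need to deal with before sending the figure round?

Yes, this is what two-colour images normally look like, and you can send the figure round as it is. A constant one-pixel shift is a small registration offset between channels, usually from slight differences in filter alignment or chromatic aberration. Seeing the same shift on the beads shows that it comes from the microscope, because both colours there come from the same object.

It also has no bearing on your claim. The offset of 65 nm is well below the roughly 200 to 250 nm resolution of a conventional light microscope, and a yeast vacuole is a rounded compartment typically a micron or more across. A shift that small could never make vacuolar staining look like mitochondrial tubules. The matching shapes are your strongest evidence, the clean single-colour controls rule out bleed-through, and a Pearson's coefficient of 0.88 is entirely consistent with good colocalisation.

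For the figure itself, I would just do the usual things:

- Show each channel in greyscale beside the merge, so that readers can compare the tubules directly.
- Use green and magenta for the merge, which works for colour-blind readers, and include a scale bar.
- Keep the bead image with the raw data, in case anyone asks about alignment later.

If you want to mention it in the eventual methods, one sentence is enough: "A lateral offset of approximately 65 nm between channels, also seen with multicolour beads, was not corrected."

Should you prefer a tidier overlay for publication, translate the red channel one pixel to the left in Fiji, apply that same bead-derived correction to every image, and say that you did so. That is purely optional here. Registration would only become necessary if you later wanted to measure distances between spots or assign the dye to a particular part of the mitochondrion.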